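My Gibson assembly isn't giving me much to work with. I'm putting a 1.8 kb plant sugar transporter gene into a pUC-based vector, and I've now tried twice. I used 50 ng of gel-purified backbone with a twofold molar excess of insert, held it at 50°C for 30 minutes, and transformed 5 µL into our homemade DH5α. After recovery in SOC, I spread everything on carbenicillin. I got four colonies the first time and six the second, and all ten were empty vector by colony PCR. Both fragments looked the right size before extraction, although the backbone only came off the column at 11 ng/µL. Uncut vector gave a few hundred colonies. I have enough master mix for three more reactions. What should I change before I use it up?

Change the cells first. A few hundred colonies from uncut vector is poor: if you used 1 ng or more, that is at best a few times 10^5 CFU/µg, and Gibson assembly works much better at 10^8. Before using more mix, work through these in order.

1. Measure competence. Transform 100 pg of uncut plasmid and plate everything. About 1,000 colonies means 10^7 CFU/µg, which I would treat as the minimum. If you fall short, buy or borrow high-efficiency cells. Any frozen leftovers from your first two assemblies are worth transforming into them, since your clone may already be there.

2. Check the overlaps. Build the construct in software and confirm that each junction shares 20 to 40 bp, with a Tm around 50°C or higher and no strong hairpins. PCR across each junction from diluted leftover reaction is a quick check. No product suggests failed joining, although a band isn't proof of success.

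3. Clean up the backbone. Low-yield gel extractions can carry guanidine, and absorbance readings at 11 ng/µL are unreliable. Quantify against a ladder or by Qubit. If you remake it, digest 2 to 3 µg to completion, wash the column twice and elute in 15 µL. Treat a PCR-generated backbone with DpnI. Your ten empties are probably just background from intact vector.

4. Consider toxicity. Plant transporters can harm E. coli through leaky expression from high-copy pUC. Suspect this if good cells and sound junctions still give only empty or rearranged clones.

For the next reaction, use 50 ng of backbone with a threefold molar excess of insert for 60 minutes at 50°C. Transform 2 µL into 50 µL of good cells, alongside an equivalent amount of unassembled backbone. Plate half at 37°C and half at 30°C with 0.5% glucose, without IPTG, and screen the small, late colonies too.

If that fails, save the last two reactions for a low-copy vector with no promoter facing the insert.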